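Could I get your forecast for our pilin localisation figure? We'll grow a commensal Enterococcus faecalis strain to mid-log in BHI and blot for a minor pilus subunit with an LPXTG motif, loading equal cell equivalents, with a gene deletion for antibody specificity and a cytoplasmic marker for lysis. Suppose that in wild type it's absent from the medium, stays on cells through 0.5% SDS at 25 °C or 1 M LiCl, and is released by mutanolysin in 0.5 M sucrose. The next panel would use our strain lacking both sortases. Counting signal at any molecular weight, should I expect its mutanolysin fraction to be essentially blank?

A blank lane would require that pilin reaches the mutanolysin supernatant only when a sortase has attached it to peptidoglycan, so the question is how much your wild-type result establishes. Resistance to 1 M LiCl argues against simple electrostatic binding. Resistance to 0.5% SDS at 25 °C is weaker evidence than surviving boiling SDS, because the thick enterococcal wall remains intact and can retain proteins within or beneath it. Mutanolysin then frees trapped material along with covalently anchored material. Your wild-type pilin probably is anchored, but the fraction does not select for that bond.

Could the mutant simply lose everything to the medium? Without sortases, the LPXTG motif is not cleaved, so the subunit keeps its hydrophobic segment and charged tail. It should still be exported and then linger in the membrane, with its folded domains projecting into the wall. Some may be shed or degraded, but mid-log cells will keep replenishing that pool.

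The best argument for a blank is that sucrose preserves protoplasts, which should carry tethered pilin into the pellet. Much of it may go there. However, wall digestion can also release membrane fragments, and proteolytic clipping near the tether frees nearly full-length protein. Neither requires much lysis, so your cytoplasmic marker could look clean, and the deletion control would correctly identify the band as pilin.

Then there is the blot itself. Wild-type signal is spread over large polymers that enter gels and transfer poorly, whereas mutant signal collapses into a band that transfers better. Even a modest share of the protein could look substantial at equal cell equivalents, and you are counting every size.

So no, I would expect detectable pilin in that fraction, mostly near monomer size, with the high molecular weight ladder gone. I am very sure about losing the ladder and moderately sure about the residual band. Build the panel around that size change, and run the mutant's protoplast and medium fractions beside it.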